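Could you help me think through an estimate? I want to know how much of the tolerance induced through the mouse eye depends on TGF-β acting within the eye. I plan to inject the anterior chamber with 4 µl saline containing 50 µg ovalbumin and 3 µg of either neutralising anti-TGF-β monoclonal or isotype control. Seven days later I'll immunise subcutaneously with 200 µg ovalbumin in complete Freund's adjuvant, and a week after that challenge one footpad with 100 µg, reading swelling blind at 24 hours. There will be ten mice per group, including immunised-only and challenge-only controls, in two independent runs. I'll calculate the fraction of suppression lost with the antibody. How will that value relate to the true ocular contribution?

Local antibody blockade is easiest to interpret in a compartment that retains the antibody, so I first ask whether the anterior chamber does. It doesn't for long: aqueous turns over in roughly an hour or two, and much of the IgG will reach the blood. Could it then block TGF-β in the spleen or thymus and inflate the apparent ocular contribution?

I estimate that 3 µg in about 5 µl gives roughly 600 µg/ml in the eye. Even complete escape into a few millilitres of plasma and interstitial fluid gives about 1 µg/ml, with less in many tissues. Systemic neutralisation usually takes a hundred micrograms or more, often repeatedly. This dose would have to work at some thirtyfold to a hundredfold below that, so I expect little effect outside the eye.

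The method also relies on enough antibody being present while antigen is taken up. Aqueous TGF-β is at nanograms per millilitre, giving an initial antibody excess of many thousandfold, which survives many half-lives of washout. Ovalbumin drains alongside it, so blockade should cover the main period of antigen capture. Some later or tissue-bound signalling could escape, causing a modest underestimate. The antibody must recognise TGF-β2, the dominant aqueous isoform, which I would confirm on its specification sheet.

I therefore expect your fraction to be a reasonable estimate of how much tolerance depends on ocular TGF-β, erring slightly low if anything. I would calculate it as swelling with anti-TGF-β minus swelling with isotype, divided by immunised-only swelling minus swelling with isotype. The challenge-only background cancels, and the isotype group accounts for the injection itself. Giving the same 3 µg intravenously alongside ocular ovalbumin would document locality, but I would expect tolerance to remain intact.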